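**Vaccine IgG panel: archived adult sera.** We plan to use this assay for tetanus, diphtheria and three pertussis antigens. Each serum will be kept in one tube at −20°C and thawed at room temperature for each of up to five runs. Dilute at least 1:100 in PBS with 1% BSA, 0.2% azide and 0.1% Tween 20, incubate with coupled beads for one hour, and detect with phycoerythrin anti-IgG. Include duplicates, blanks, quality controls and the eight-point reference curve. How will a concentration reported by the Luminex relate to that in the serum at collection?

Using one tube means up to five freeze-thaw cycles, which would matter if they denatured or aggregated an appreciable share of the antibody. However, IgG is robust in protein-rich serum, and any loss over five cycles should be smaller than ordinary between-run variation of roughly 10–20%. It also keeps for years in well-sealed tubes at −20°C, so separate aliquots are unnecessary. Mix each thawed serum gently before diluting. With quality controls passing and readings within the reference curve, the dilution-corrected result should match the concentration at collection, within normal assay error, for all five antibodies and from the first run to the fifth.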